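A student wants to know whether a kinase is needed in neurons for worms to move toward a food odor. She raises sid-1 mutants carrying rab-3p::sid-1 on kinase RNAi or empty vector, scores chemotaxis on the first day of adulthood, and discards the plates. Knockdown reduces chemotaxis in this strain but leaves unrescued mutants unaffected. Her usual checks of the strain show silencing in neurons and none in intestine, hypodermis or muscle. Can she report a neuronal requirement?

Report the neuronal requirement, using the ordinary comparison of RNAi with empty vector. The justification follows from how the scores arise.

Feeding RNAi acts efficiently in cells that have SID-1. In a rescued mutant, those are the cells in which the promoter has been active. A phenotype measured at age T can therefore reflect knockdown in any tissue that expressed the transgene up to T, but in none that begins later.

Next, calculate the RNAi score minus the vector score in each strain, and subtract the unrescued difference from the rescued difference. This removes effects that don't need the transgene and leaves the combined contribution of all the expressing tissues.

In lifespan or late-life assays, that remainder is ambiguous. The rab-3 promoter can become active in the intestine from about adult day 5, so specificity must then be verified in aged worms.

Here T is adult day 1. Scoring ends before that onset, and her checks support specificity in young animals. The remainder can be assigned to neurons, and she needs no aged cohort.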